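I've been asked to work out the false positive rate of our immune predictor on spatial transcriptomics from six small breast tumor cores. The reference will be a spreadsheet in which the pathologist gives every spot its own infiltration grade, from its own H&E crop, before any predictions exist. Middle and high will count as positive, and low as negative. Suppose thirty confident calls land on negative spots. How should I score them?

Dense lymphocyte infiltrates are recognizable on H&E when someone examines the spot. Breast cancer benchmarks go wrong when the reference is a set of freehand outlines, which can leave out whole infiltrates, so that correct calls on unmarked tissue become false positives. My spreadsheet has no unmarked tissue. Each negative is a spot the pathologist has looked at and judged low, without seeing our output. I'll count all thirty as false positives and report the number of low-graded spots we call positive, divided by the total number of low-graded spots.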